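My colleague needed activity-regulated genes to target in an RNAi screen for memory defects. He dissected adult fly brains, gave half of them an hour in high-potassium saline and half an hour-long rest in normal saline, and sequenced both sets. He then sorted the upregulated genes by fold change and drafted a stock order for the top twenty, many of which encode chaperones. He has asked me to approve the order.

Hold the order and redo the experiment with a 90-minute harvest for both groups. An hour is enough after optogenetic or thermogenetic firing, but potassium induces activity genes more slowly. This early, expect only modest hr38 and sr signals and mostly stress hits, which would explain the chaperones. The screen could spend months on those while missing the intended targets.

Choose stocks from the new data once hr38 stands well above saline and stress genes no longer dominate. The best time is not firmly established, so add a 120-minute group if brains allow.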